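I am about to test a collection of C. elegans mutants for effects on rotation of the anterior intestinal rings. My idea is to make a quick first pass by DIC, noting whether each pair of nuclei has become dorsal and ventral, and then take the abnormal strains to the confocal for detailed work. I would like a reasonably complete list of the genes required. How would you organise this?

A dorsal and a ventral nucleus can arise in two ways: the cells turn around the gut, or the nuclei shift within cells that remain left and right. Your first pass would accept both, so a strain that almost always fails could look nearly normal and never reach the confocal. Put membranes in the primary screen.

Give every strain an intestinal membrane reporter and a general one in a second colour. Take stacks at about 395–440 minutes, confirming that window in wild type, and reslice across int2, int3 and int4. Find the ventral neurons and the hypodermis between the dorsal muscle quadrants, which mark the midlines. A ring has rotated if both cell boundaries have shifted the same way round and the cells are centred dorsally and ventrally. If the boundaries stay near the midlines, it has failed, wherever its nuclei are.

To catch reversed turns, follow the right cell from before rotation at roughly eight-minute intervals. Include unc-6 or unc-40 as a control, in which you should detect nearly universal int3 and int4 failure.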